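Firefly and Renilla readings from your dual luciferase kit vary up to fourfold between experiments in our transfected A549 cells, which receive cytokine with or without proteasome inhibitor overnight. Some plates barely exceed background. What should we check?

The likeliest cause is variable transfection, since both reporters are affected and A549 cells are sensitive to density and passage. Compare raw Renilla in untreated wells across your existing runs, then check the following:

1. If untreated wells are low on bad plates, standardize transfection. Use low-passage, mycoplasma-free cells at 70 to 80% confluence, one endotoxin-free DNA preparation and a master mix. Start with 100 ng DNA per well in 96-well plates, at 10:1 to 20:1 firefly to Renilla, and include a GFP well.
2. If mainly inhibitor wells are low, shorten the treatment. Overnight proteasome inhibition can kill cells, especially with cytokine, and can lower luciferase activity independently of your promoter. In some cells, long, high-dose MG132 also lowers mRNA from constitutive promoters such as CMV, so your Renilla control may fall too. For MG132, try 5 to 10 µM for one hour, then add cytokine for another five, with matched DMSO controls.
3. If GFP and cells look good, check lysis and reagents. Shake in passive lysis buffer for 15 minutes, prepare Renilla substrate fresh, and read at room temperature in white plates with fixed settings and primed injectors.

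Freeze single-use aliquots of a bright lysate at −80 °C and read one on every plate. If it also reads low, the fault lies in detection.

Report firefly/Renilla relative to each plate's control, checking that treatment does not itself shift Renilla, and repeat plates near background. If transfection stays erratic, use a stable reporter pool.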